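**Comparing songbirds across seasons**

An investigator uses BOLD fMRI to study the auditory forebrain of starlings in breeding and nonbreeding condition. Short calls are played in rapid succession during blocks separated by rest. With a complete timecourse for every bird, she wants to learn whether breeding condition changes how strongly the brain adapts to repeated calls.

Such curves arise as overlapping responses add together, each call contributing a rise followed by an undershoot. Undershoots accumulate, lowering the plateau while largely sparing the first peak. Equally adapting birds can therefore show unequal early-to-late declines. Measure the peak, plateau and post-block dip against a recovered baseline, choosing windows from the pooled curve. Compare plateaus between birds matched on dip, and also fit plateau ~ condition + peak + dip. A gap that persists with comparable peaks and dips favors altered adaptation, although adjustment can also erase real effects.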